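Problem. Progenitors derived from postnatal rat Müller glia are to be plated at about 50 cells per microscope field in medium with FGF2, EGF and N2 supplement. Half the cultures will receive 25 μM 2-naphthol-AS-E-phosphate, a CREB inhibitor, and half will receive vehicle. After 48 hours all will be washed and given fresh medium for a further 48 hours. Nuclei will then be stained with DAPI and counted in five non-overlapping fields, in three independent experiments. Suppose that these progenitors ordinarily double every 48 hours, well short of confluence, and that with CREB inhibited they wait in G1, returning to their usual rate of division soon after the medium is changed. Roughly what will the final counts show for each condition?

Let's draw two 48-hour intervals and remember that DAPI counts attached nuclei, whatever their history. Vehicle cultures double in both intervals. Treated cultures wait through the first and double in the second.

Could we get the same deficit from death? Killing about half the cells, with the rest dividing normally, would mimic the pause, and dead cells would leave with the wash. But we are told that these cells wait in G1 and then resume their usual rate, so we have no reason to add that loss. A count at washout, with a look for floating cells, would check it.

Could the compound itself fool the readout? Naphthol AS phosphates can yield fluorescent products, but after washing and two days in fresh medium, any residue is very unlikely to resemble or hide nuclei.

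So we expect roughly 200 nuclei per field with vehicle (50 to 100 to 200) and roughly 100 after the inhibitor (50 to 50 to 100). Cells already past G1 at dosing, or a short restart lag, could shift the latter somewhat. An ineffective inhibitor would give about 200, and permanent arrest about 50. The treated cultures recover their division rate but remain one doubling behind.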